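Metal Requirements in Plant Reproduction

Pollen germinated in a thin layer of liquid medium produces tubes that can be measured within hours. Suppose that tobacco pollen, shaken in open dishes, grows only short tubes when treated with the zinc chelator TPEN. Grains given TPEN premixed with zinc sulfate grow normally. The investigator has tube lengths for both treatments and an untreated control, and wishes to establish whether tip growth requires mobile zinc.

Test copper alongside zinc by growing pollen in four parallel treatments: vehicle, TPEN, the membrane-permeant Cu(I) chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I).

The zinc premix cannot identify the metal. TPEN also takes up Cu(I), and oxygen converts that copper to Cu(II), which TPEN holds thousands of times more tightly. This trap can drain even strong copper ligands. The chemistry is established in buffer and should be assumed possible in aerated pollen. Because zinc leaves TPEN slowly, premixing blocks copper capture too, so growth recovers whichever metal it needs.

Choose doses with a viability pilot that includes the loaded complex. Doses from animal cells may not transfer, so check metal depletion by inductively coupled plasma mass spectrometry where material permits.

If PSP-2 shortens the tubes and its loaded form does not, copper is implicated, and the TPEN effect cannot be assigned to zinc. If PSP-2 lowers copper but spares growth, zinc becomes more plausible, although iron and manganese remain candidates. Confirm with zinc imaging. If loaded chelators still inhibit growth, suspect an action unrelated to metal removal.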